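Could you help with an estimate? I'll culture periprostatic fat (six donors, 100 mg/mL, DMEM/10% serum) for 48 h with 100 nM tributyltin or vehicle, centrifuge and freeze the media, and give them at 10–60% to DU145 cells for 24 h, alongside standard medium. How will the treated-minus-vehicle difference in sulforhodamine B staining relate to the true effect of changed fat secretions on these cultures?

Let's write the measured difference as the effect of changed secretions plus any direct effect of leftover tributyltin. Centrifuging and freezing won't remove dissolved compound, so if none were lost, we would be giving the DU145 cells 10–60 nM.

But we have incubated a very lipophilic compound for two days with about a tenth of a volume of fat. Even allowing for serum binding and slow penetration into tissue, most should leave with the fat. As a rough estimate, we are left with a few nanomolar on the cells, perhaps ten at the top dose, much of it protein-bound.

How much would matter? Sulforhodamine B measures attached protein, and shifting that appreciably in 24 hours with serum present would probably take many tens to hundreds of nanomolar. Lower levels can engage RXR and PPARγ, but are unlikely to change cell mass much in one day. Nutrient depletion, meanwhile, is largely shared by treated and vehicle media at matched percentages.

So we should expect the donor-paired difference to approximate the true effect of changed secretions, with little bias from carryover. If the effect is only a few percent, adding about 10 nM tributyltin to vehicle-conditioned medium would check that small remainder.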